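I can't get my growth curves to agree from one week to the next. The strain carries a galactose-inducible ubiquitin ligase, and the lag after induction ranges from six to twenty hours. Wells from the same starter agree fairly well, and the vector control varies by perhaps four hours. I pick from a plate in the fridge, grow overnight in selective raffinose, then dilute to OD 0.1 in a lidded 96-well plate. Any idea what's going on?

My best bet is the state of your starters, since sister wells agree and even the vector control drifts. The ligase probably amplifies those differences.

1. Starters reach different growth stages. Old colonies recover unevenly, and saturated cells induce slowly. Streak fresh from the freezer, grow overnight, then dilute into selective 2% raffinose for at least two doublings. Induce at OD 0.4 to 0.6 by diluting into warm 2% galactose medium.
2. Colonies differ in plasmid copy number or carry suppressors. If the ligase is toxic, your lag may be the time escapers need to take over. Compare three fresh transformants, and integrate the construct if they disagree.
3. Glucose carryover varies. Traces delay induction, so use one batch of filter-sterilized sugars, as autoclaving can break down raffinose.

To separate these in one run, induce three colonies from both log-phase and saturated cultures, alongside the vector. Differences that follow growth stage implicate the starter, while those that follow the colony suggest copy number or mutation. Also pass the late growers through raffinose and induce again. If they now grow like the vector, you have selected escapers.

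Fill the outer wells with water to limit evaporation, and compare time to a fixed OD against the same day's control. If the lag still wanders, switch to estradiol induction, which avoids the change of sugar.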